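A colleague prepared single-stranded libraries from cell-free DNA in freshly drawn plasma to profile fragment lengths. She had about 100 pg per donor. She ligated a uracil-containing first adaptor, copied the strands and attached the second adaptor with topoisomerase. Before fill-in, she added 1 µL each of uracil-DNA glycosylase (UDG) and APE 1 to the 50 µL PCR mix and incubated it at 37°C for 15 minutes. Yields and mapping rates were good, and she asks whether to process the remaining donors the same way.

UDG attacks uracil in sample DNA as well as in adaptor dimers. That matters for ancient DNA, where digestion, even after copying, can erase the 3′ C-to-T signal while 5′ damage, yield and mapping look normal. Such samples call for a dSpacer in place of the adaptor's uracil, with both enzymes omitted.

Her DNA comes from fresh plasma, however, so it carries negligible uracil and has no deamination signal to protect. Digestion also suppresses dimers better than dSpacer at very low input. She should process the remaining donors exactly as before.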